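# Diagnosing missing short-read support for deletions and tandem duplications

## Distinct junctions often go unread

Variants found with accurate long reads, especially in tandem repeats, can lack split reads and hidden split reads, which align unclipped but would score better split. Here, unsupported means fewer than five such reads.

In human Illumina data at 50×, about three quarters of unsupported tandem duplications and two fifths of unsupported deletions have junctions that short reads could distinguish from the reference. Most of these lack support because sequencing yields too few correct reads across the junction. Some show very noisy reads, but how much fragment dropout also contributes is not established.

Blaming identical repeat copies therefore overstates their role. Uninformative junctions do explain many unsupported deletions, but only about one in six unsupported duplications.

## Building accurate alternative alleles

Consensus errors can mimic poor sequencing. One workable approach uses variants over 4 kb apart. Cluster HiFi reads by summed insertion and deletion lengths, counting indels of at least 10 bp. Assemble the cluster best matching the variant's size with SPOA, including 2 kb flanks.

Require exactly one structural variant of at least 50 bp, within 100 bp of the expected size. Also require at least three fully spanning reads with under 0.1% error and no indel over 10 bp, and one haplotype without variant calls against the consensus.

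## Measuring distinctiveness and clean coverage

Align every read-length window crossing the allele's breakpoints to the reference, both with and without the variant introduced. Expected support (ES) is the fraction scoring better with the variant. Below 0.3 is low, and 0.5 or above is high. Even tiny score gains count, so high ES does not guarantee a call.

Map real short reads to the alternative allele with BWA-MEM and count those crossing a breakpoint without mismatches or indels. Ordinary depth includes noisy reads and reads missing the junction, so it cannot substitute. At 50×, high-ES variants average roughly 15–20 clean reads when supported, and usually have under five when unsupported.

## Which variants this covers

This pattern holds for isolated, cleanly assembled human variants of at least 50 bp on HiSeq 2500 and NovaSeq 6000. It is not established for complex loci, other species or non-Illumina reads.

## Assigning the cause

Compare both measures for a few dozen unsupported variants against supported ones, separating deletions from duplications. If ES is low, use longer reads. If ES is high with few clean reads, recheck the allele, then look for noisy, absent or mismapped reads. If both are high, examine aligner and caller thresholds.

Without these measurements, leave the cause unassigned and rely on the long-read evidence.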